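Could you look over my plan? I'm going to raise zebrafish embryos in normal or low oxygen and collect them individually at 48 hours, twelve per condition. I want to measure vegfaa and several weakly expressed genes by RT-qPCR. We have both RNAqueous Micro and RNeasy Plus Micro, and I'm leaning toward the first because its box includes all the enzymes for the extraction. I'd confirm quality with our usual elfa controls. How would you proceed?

Most people would use RNAqueous, apply its DNase and trust a blank elfa control. However, single-embryo RNA from that kit still contains genomic DNA after treatment, and an ordinary gene assay can miss traces. I suggest this plan.

1. Extract with RNeasy Plus Micro, including the gDNA Eliminator column. You lose a little mRNA intactness and remove nearly all the DNA, whereas RNAqueous keeps some even when digested twice.
2. Test 2 ng of each RNA without reverse transcription for both elfa and loopern4. The latter is a multicopy repeat and so detects less DNA. Use primers that amplify genomic DNA, and run water and a genomic control, which has to amplify.
3. If elfa appears or loopern4 is strong, use Heat&Run. Mix 20 µL of RNA with 1 µL of HL-dsDNase and 2 µL of 10× buffer, then heat at 37 °C for 10 minutes and 58 °C for 5. Retest without cleanup, and change kits if it still fails.
4. Take forward samples that are no higher than water or only weakly positive for loopern4, and compare your oxygen conditions.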